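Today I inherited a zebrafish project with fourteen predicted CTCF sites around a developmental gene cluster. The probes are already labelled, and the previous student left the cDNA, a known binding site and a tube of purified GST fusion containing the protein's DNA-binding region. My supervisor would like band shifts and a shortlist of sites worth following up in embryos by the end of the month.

A quick shortlist from that tube could drop real sites by equating an unshifted probe with one that CTCF cannot bind. In Drosophila, the eleven fingers alone can miss sites that the complete protein shifts, perhaps because other residues help or because the fragment folds poorly. That evidence is limited and may not carry over to fish, so I should check with both constructs.

I will make full-length zebrafish GST-CTCF and verify that it is intact. Bacteria produce the fly version in active form, so E. coli is worth trying, with cooler induction if needed.

Equal masses would give me more molecules of the fragment. I will therefore match molarity using pmol = ng ÷ kDa, starting near 1.7 pmol in equal volumes. The known site, an unrelated probe and GST alone will be my controls.

If those behave, a site shifted only by complete CTCF stays on my list. I will reject one only after it resists a full-length titration that shifts the known site. Occupancy in embryos remains a separate question.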